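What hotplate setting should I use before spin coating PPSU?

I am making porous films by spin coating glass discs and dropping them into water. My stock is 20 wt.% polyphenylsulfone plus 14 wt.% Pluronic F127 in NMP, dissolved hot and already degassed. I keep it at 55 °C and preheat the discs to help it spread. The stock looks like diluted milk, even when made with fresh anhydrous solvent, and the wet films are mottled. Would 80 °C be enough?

No setting will be enough. Heating promotes demixing in that blend, and even with dry ingredients it is two-phase all the way from 20 °C to boiling. Put the tightly closed bottle in a lab freezer near −16 °C. There is no proven duration, so leave it until morning and extend that if needed. Don't worry if it gels. Stand it unopened on the bench until it reaches 20–25 °C, when it should be clear and pourable. Then spin right away onto unheated discs. You are using a metastable liquid that separates only slowly, and the hotplate could undo it.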